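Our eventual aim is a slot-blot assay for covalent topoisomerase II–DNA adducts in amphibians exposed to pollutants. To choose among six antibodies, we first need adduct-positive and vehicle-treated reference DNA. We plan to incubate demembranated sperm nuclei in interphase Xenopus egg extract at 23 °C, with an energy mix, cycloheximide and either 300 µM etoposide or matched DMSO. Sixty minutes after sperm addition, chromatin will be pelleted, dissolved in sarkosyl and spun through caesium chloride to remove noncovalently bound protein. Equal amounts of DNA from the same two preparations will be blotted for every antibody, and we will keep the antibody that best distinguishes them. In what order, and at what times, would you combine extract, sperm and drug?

What you need from this reaction is one DNA preparation carrying plenty of trapped topoisomerase II and another carrying very little. Egg extract has a large store of soluble enzyme, which can load as the sperm chromatin decondenses, without waiting for a nuclear envelope. Etoposide then traps it by hindering religation.

The main argument for delaying the drug is that 300 µM etoposide could disturb nuclear assembly and suppress replication, although results on whether early addition disturbs assembly differ between labs. That would matter if you were studying forks or repair, but cleavage complexes require neither process. The initial swelling of sperm chromatin is driven largely by nucleoplasmin, so the enzyme should still have access to DNA with the drug already present.

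The vehicle sample may replicate more, but loading equal DNA takes care of the difference in yield. Its nuclei may also carry different proteins, but sarkosyl and caesium chloride should strip those away. Because every antibody sees the same two preparations, variation between extracts cannot distort the ranking either.

Some adducts may be degraded during the hour, although continued exposure should keep generating new ones. The more credible loss comes at harvest, because etoposide complexes can reseal once the drug is diluted while the enzyme is still folded.

I would therefore supplement one batch of extract with energy mix and cycloheximide on ice, then split it. Five minutes before starting, mix etoposide into one half and matched DMSO into the other, at no more than about one percent solvent, and bring both to 23 °C. Add sperm last, at time zero, mix gently and harvest at sixty minutes. As precautions, keep etoposide in the treated sample's dilution buffer and cushion, with DMSO in the control's, and dissolve both pellets in sarkosyl immediately. I am fairly confident this will give enough contrast to choose an antibody, although the absolute adduct yield is harder to predict.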